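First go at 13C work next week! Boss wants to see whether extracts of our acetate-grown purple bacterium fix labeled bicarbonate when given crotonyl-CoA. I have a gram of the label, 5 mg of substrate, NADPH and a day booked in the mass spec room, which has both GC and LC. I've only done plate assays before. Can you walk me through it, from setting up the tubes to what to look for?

Use the LC-MS, since CoA esters aren't volatile enough for GC. You're looking for ethylmalonyl-CoA carrying one 13C, made by crotonyl-CoA carboxylase/reductase. Send the operator your plan now, and prepare the samples beforehand.

Dissolve the crotonyl-CoA in 0.55 mL of water for roughly 10 mM and freeze aliquots. Make 0.5 M labeled bicarbonate fresh (42.5 mg/mL for the sodium salt) and keep it capped, because it exchanges with air. Sonicate actively growing cells on ice in fresh 100 mM Tris at pH 7.9, spin and keep the supernatant. Rehearse in your plate reader with 0.3 mM NADPH, looking for crotonyl-CoA-dependent loss at 340 nm.

For the real tubes, use 200 µL of that buffer containing 30 mM label, 4 mM NADPH and about 0.1 mg of extract protein at 30°C. Start with 1 mM crotonyl-CoA. At 0, 2, 10 and 30 minutes, move 40 µL into 10 µL of cold 20% formic acid, then spin hard and freeze the supernatants at -80°C. Run duplicates, plus controls with no crotonyl-CoA, no NADPH, boiled extract and, most importantly, unlabeled bicarbonate.

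Ask for a C18 column, ammonium formate with a gradient of about 2 to 30% acetonitrile, and positive electrospray scanning m/z 750 to 950. Inject 10 µM crotonyl-CoA first (836.15), then samples diluted tenfold. Ethylmalonyl-CoA appears at 882.15 unlabeled and 883.16 labeled. Natural isotopes already make 883 about a third the size of 882, so success is 883 becoming dominant with the label, at the same retention time. A second peak of that mass may be methylsuccinyl-CoA, the next intermediate, which also counts.

If you mostly get 854.16, a hydratase is diverting substrate to hydroxybutyryl-CoA, so try more substrate and earlier samples. Mostly 838.16 is butyryl-CoA, from reduction without carboxylation, so raise the bicarbonate. If the substrate just sits there, use more extract, freshly made. If it disappears with no new CoA ester, the extract may be hydrolyzing your product, leaving the label in free ethylmalonate, which this scan misses. In that case, have the operator dry and silylate the leftover samples with MTBSTFA for GC-MS, and look for m/z 304 (303 unlabeled) rising over time at the retention time of an ethylmalonate standard.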